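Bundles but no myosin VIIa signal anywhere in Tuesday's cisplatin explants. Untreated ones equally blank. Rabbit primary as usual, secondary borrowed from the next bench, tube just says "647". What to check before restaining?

Check the secondary's target species first. "647" only names the dye, and an anti-mouse or anti-goat would leave both groups blank. Ask the owner or find the original vial, and confirm that it is anti-rabbit IgG.

If it is, check these in order:

- Make sure you are imaging far-red, which is essentially invisible through the eyepieces. Use a 633 or 640 nm laser or a Cy5 cube with the camera, and try a known good 647 slide.
- Ask whether the tube was already diluted, is old, or has worked recently.
- Confirm that the primary and Triton went in. Phalloidin can label bundles even when permeabilization is too weak for antibodies.

The quickest test doubles as the rescue. Float the coverslip off one untreated explant in PBS, wash, and add a trusted anti-rabbit secondary at 1:500 for 1 to 2 hours at room temperature, in a color that doesn't clash with your bundle stain. The primary should still be bound, so if hair cells appear, do the same for the rest.

If it stays blank, permeabilize in 0.3% Triton for 30 minutes, block, and repeat with a fresh primary aliquot overnight at 4°C, followed by the trusted secondary. Keep the others dark at 4°C meanwhile, and image the bundles before unmounting, since they can give you backup counts. Report those as bundles remaining, which may modestly overestimate survival because cisplatin can leave a bundle with no cell body beneath it.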